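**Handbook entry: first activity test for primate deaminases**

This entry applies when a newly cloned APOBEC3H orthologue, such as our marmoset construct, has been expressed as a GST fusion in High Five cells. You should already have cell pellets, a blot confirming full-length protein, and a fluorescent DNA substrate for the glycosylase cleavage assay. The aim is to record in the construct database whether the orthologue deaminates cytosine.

Testing only eluate could mislabel a working orthologue as inactive. Human GST-APOBEC3H haplotype I from insect cells can lose all detectable activity upon elution. For other species, this procedure is a precaution.

1. Leave the fusion on washed glutathione beads, because release may inactivate it.
2. Add substrate immediately, because bound enzyme can fade even at 4°C.
3. Incubate with mixing, then process the supernatant. Include catalytic-mutant beads to expose contaminating activity.
4. Compare any eluate with same-batch beads at equal protein amounts, since activity confined to beads implicates elution.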